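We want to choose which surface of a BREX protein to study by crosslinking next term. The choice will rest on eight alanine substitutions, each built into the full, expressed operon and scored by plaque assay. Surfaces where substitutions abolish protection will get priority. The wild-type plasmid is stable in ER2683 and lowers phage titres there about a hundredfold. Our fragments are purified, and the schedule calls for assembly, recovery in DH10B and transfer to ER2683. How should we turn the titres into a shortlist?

Start from the score: fold protection = titre on empty vector / titre on test strain. A disabling substitution gives about 1. So does a harmless substitution accompanied by a frameshift in another essential gene.

Now consider where each clone comes from. Let d be the fraction of assemblies that are accidentally inactive, and s the colony-forming success of active plasmids relative to inactive ones. For a harmless substitution:

Broken fraction of colonies = d / [d + s(1 − d)].

In a tolerant host, s is near 1 and the fraction stays near d. If the active system harms the host, s approaches zero and nearly every colony is broken, however good the assembly. Later transfer repairs nothing, so your shortlist could point to irrelevant surfaces.

Therefore, keep s high by transforming the assemblies directly into ER2683. Sequence whole plasmids, then rank verified mutants against wild type, empty vector and a target-gene deletion, using at least three biological replicates.

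This selection mechanism is plausible but untested. A parallel wild-type assembly checks whether your host returns intact operons.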